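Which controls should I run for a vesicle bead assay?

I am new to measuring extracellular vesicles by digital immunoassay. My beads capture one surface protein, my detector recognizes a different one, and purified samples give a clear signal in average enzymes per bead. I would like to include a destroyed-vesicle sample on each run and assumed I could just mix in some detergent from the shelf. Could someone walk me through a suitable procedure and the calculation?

Your counts arise whenever a single object carries both the capture protein and the detection protein. A whole vesicle qualifies, but so does a patch of its membrane. Mild disruption probably turns one countable object into several, which would explain why Tween-20 at up to 15% can lift the signal to almost threefold. Brief sonication is also unreliable. You need disruption thorough enough that the two proteins rarely stay together, and extended sonication is the better-supported way to get it.

1. Divide one preparation into identical aliquots, and add no detergent.
2. Leave one untreated and sonicate another for 20 minutes. Keep it cool to protect the proteins.
3. On your first attempt, cover 0, 5, 10, 20 and 30 minutes, because sonicators vary.
4. Run the same vesicle input from each tube, together with a blank.
5. From average enzymes per bead, calculate the fraction remaining as (treated − blank)/(untreated − blank).
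6. For future runs, use the shortest duration at which the signal has leveled off close to the blank.
7. If you can, assay each protein individually to verify that you have not simply destroyed its epitopes.

Do not expect disruption to act as a negative control in those single-protein assays. The proteins are still present, and opening vesicles can make internal cargo read severalfold higher.

Tween-20 may still be useful if you need sensitivity. Titrate it from 0 to 15%, starting with an untreated reading below about one-fifth of the upper quantification limit. Run treated material at matched input and at a further three- to fourfold dilution. Include detergent-matched blanks and recombinant protein curves, and treat vesicle calibrators exactly like samples.

The evidence behind this advice is slim, and fragmentation is an inference. Check the behavior with your own markers and sample type, and test stronger detergents such as Triton X-100 separately.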